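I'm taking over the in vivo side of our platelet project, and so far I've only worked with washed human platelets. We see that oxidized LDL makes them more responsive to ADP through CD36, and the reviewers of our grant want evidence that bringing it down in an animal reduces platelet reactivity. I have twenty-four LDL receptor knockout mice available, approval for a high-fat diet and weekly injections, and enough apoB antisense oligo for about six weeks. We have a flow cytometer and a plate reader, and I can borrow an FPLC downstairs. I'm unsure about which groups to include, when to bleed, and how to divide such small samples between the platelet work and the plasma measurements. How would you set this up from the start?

I'd run three sex-balanced groups of eight: chow with saline, high-fat diet with control oligo, and high-fat diet with apoB oligo.

1. Feed for six weeks, practicing on spare mice meanwhile, then randomize the high-fat animals by cholesterol.
2. Inject for six weeks, typically 25 to 50 mg/kg intraperitoneally weekly.
3. Collect 75 µL into citrate at baseline and week three. Use 20 µL for flow and spin the rest for cholesterol, apoB and oxidized phospholipids (E06), adding EDTA and antioxidant to that plasma.
4. Stain diluted whole blood promptly for CD41, JON/A and P-selectin, with 0 to 10 µM ADP and 1 mM calcium.
5. Judge depletion by E06 per mL of plasma, since greater oxidation of the remaining LDL could offset its fall. That's uncertain with this oligo, so check at week three and consider targeting oxidation too if E06 hasn't dropped.
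6. At week six, bleed from the vena cava for flow, the same plasma assays and pooled FPLC.

ApoB knockdown also lowers native LDL, so test specificity by adding antioxidant-free terminal citrate plasma to wild-type and CD36-null or CD36-blocked platelets.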